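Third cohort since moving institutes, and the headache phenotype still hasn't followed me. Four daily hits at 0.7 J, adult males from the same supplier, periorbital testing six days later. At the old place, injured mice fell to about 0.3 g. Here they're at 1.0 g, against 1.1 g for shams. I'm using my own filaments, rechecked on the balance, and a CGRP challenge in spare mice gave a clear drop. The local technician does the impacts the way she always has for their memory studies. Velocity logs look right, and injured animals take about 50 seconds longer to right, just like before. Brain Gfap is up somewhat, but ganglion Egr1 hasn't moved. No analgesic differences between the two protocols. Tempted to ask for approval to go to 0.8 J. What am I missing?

My best bet is that the technician's hit lands farther forward than your old one. With CHIMERA, hits over bregma can produce periorbital allodynia while identical hits about 5 mm forward leave thresholds near sham, despite landing nearer the tested skin. Righting is delayed either way, because it reflects loss of consciousness. I'd hold off on 0.8 J, which adds fracture risk and may just hit the wrong place harder.

Your filament check and CGRP response show that you can detect allodynia. Raised Gfap with flat ganglion Egr1 fits a forward hit, which can activate brain glia with little trigeminal response. Bregma's nearby innervated sutures and vessels, or different head motion, may explain the site effect, but the mechanism and exact boundary are uncertain.

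Watch her load a mouse, then each position a cadaver your usual way and fire with an inked tip. Compare the mark relative to the eyes, ears and bregma, along with head tilt and strap tension. Center the hit over bregma and fix that position using external landmarks. Ask your old lab for photographs and a slow-motion video, as these details rarely reach a written protocol.

The next suspect is the contact itself. Ask whether she uses a cap, pad or interface plate, any of which spreads the load, and match the tip's diameter and hardness to your old one. Check piston mass too, since equal velocity only means equal energy if the masses agree.

Then run her setup, your reconstructed setup with verified bregma hits, and shams side by side at 0.7 J, with about eight to ten mice each, tested blind. Estimate the difference between the two injured groups directly, with a confidence interval. Take baselines and add days 1 and 3 after the last hit, in case the allodynia now resolves before day 6. Confirm the phenotype with grimace scoring around day 5 and ganglion Egr1 around day 7, since Gfap alone won't establish it.

If matched bregma impacts still give nothing, compare anesthetic exposure and housing, and try a normally subthreshold CGRP or nitroglycerin dose to look for latent sensitization. Only after that would I pilot 0.8 J, with skull checks at necropsy.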